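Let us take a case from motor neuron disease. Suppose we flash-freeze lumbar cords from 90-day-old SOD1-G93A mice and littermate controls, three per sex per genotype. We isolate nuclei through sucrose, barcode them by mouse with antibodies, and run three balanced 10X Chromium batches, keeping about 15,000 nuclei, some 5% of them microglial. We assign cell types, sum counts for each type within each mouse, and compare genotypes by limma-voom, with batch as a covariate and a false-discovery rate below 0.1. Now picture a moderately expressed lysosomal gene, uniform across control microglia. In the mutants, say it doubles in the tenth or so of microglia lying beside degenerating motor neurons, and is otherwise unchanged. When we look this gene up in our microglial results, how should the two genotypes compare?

Let's walk the tissue through the protocol and see what reaches the counts. Flash-freezing and cold isolation largely avoid the activation that warm digestion causes in microglia. Lysis discards cytoplasmic RNA, so we get fewer counts, but a transcriptional doubling should remain visible in nuclei. Sucrose removes myelin, and the barcoding antibodies bind nuclei after transcription has effectively stopped, so neither should create or erase this response.

Lysis also releases RNA that can enter other droplets. Could that background hide our gene? It would have to supply a large share of the microglial counts, which is unlikely for a moderately expressed gene in washed nuclei. At most, we would expect it to shrink the difference a little.

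The step that does much more than intended is the summing. It rightly makes the mouse our replicate, but it also mixes responding microglia with their unchanged neighbours. If nine tenths stay at 1 and one tenth rises to 2, the mutant average is 1.1, a log2 fold change of about 0.14.

Can we see that? Five per cent of 15,000 nuclei is 750 microglia, or about 60 per mouse, of which only about six respond in each mutant. At a rough one count per nucleus, we are comparing 60 counts with 66. Counting noise alone is about 13% per mouse, giving a standard error of roughly 7% on the genotype difference. Our effect is therefore under one and a half standard errors, before biological variation or correction across thousands of genes.

When we look the gene up, the genotypes should appear about the same, perhaps 10% higher in mutants, and almost certainly not significant at a false-discovery rate of 0.1. That would not exclude the local doubling. To see it, we should use quantitative in situ hybridisation with microglial and motor neuron markers, comparing microglia near and far from degenerating neurons, or enrich many more microglial nuclei and analyse the responding state separately.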